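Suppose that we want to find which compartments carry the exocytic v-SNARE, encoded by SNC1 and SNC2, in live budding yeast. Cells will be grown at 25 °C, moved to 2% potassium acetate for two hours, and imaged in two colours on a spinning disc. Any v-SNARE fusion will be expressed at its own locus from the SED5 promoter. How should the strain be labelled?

Two proteins share this job, and it is tempting to let the better-known one represent both. But shared function does not guarantee a shared image, particularly at an unfamiliar expression level or under stress. Landmarks can change too, if they merely cling to a membrane's surface.

Here the familiar choice is Snc1, whose bright bud pattern comes largely from overexpression. At low expression in acetate, GFP-Snc1 becomes diffuse in over 95% of cells, and we would wrongly conclude that almost no compartment carries the v-SNARE. For unknown reasons, GFP-Snc2 stays bright on a remodelled trans-Golgi network.

Therefore put one GFP on the N-terminus of Snc2. Since starvation can release peripheral Golgi proteins, identify the compartment with the integral protein Drs2, carrying three C-terminal mCherry copies. Score the fraction of cells with foci in each channel, and then measure their overlap.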